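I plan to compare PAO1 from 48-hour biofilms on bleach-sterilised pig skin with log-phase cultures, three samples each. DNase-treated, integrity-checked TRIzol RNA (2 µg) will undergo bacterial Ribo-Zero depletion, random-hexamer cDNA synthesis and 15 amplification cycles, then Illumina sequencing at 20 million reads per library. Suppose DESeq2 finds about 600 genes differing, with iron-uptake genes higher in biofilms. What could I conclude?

Consider what your cells have been living through. One population is dividing rapidly in fresh medium, with nutrients and oxygen close at hand. The other has spent two days crowded on skin, drawing down local iron and oxygen, with many cells growing slowly. Both are full of ribosomes, particularly the log-phase cells, so ribosomal RNA escaping depletion is worth considering. But even if 90% of reads were ribosomal, you would have two million left for about 5,600 genes, roughly a few hundred per gene on average. Depletion would have to fail almost completely to undermine the comparison, and with intact RNA it should do much better. Uneven depletion mainly changes usable depth, which DESeq2 handles once ribosomal genes are excluded. Low depth would also tend to hide differences, and you found 600.

Next comes harvest. A cell scraped off skin and left in buffer meets new oxygen and nutrient levels, and can change its messages within minutes. Nothing you describe requires such a wait, however, and TRIzol stops the response on lysis. Provided both sample types go promptly into TRIzol or a stabiliser, handling is unlikely to produce a coordinated iron-uptake programme.

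The remaining issue is what the cells are responding to. Fur repression lifts when a cell runs short of iron, whether or not it is attached, and dense liquid cultures can do the same. Your two conditions differ in growth phase and nutrition as well as attachment, which could account for many of the 600 genes.

You could conclude that PAO1 in 48-hour skin biofilms has a substantially different transcriptional profile from log-phase cells, and that it is probably more iron-limited. That is a sound description of the model. To call particular genes biofilm-specific, you would need further comparisons, such as stationary-phase and iron-matched liquid cultures.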